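Can something you aren't measuring change your answer? In a competitive antibody test of vaccine potency, the preservative thimerosal reaches the detection plate and lowers the signal, possibly by damaging the assay's proteins. Since less signal means more antigen, a preservative-free standard can flatter the vaccine.

Likewise, DNA extracts from sheep nasal swabs can inhibit PCR for a respiratory bacterium so strongly that tenfold dilution uncovers additional carriers. The inhibitor may be background DNA. In both tests, the sample brings company that the standards lack.

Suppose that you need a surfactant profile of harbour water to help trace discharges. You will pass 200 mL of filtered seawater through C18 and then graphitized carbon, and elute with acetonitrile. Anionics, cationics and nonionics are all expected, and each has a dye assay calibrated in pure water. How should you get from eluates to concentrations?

This mixture also faces a clean calibration, and here the interferents are fellow analytes. Anionics act like the swab inhibitor, hiding up to about 80% of the cationic signal, or all of it at fivefold excess. Cationics happen to inflate cobalt thiocyanate readings of nonionics. You could therefore overlook a cationic discharge entirely.

Dilution leaves the proportions unchanged, and an unknown mixture cannot be matched in a standard. However, C18 mainly recovers anionics and carbon mainly cationics, with nonionics on both. Pooling would undo that partial separation.

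1. Elute each cartridge into its own vial with 8 mL of acetonitrile.
2. Dry each and redissolve in a measured 4 mL of water.
3. Run all three assays on both extracts, subtracting each cartridge's blank.
4. For each class, add the two amounts and divide by the seawater volume.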